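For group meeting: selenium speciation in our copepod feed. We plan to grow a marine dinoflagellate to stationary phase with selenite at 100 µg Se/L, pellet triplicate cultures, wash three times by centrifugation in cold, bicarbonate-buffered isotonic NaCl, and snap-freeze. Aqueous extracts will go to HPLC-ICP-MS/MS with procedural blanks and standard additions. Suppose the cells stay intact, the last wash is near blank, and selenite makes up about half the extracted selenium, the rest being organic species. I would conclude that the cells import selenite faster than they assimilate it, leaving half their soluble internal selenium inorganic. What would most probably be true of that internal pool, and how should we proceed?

Intact cells make leakage during washing a small concern, and blanks and standard additions make contamination or matrix effects unlikely explanations for so much selenite. Some reduced selenium could oxidise during extraction, but I would not expect common organic forms to yield half the total as selenite under mild conditions. I can accept the measurement and still ask where that selenite was.

Inside a living cell, selenite meets abundant thiols, including glutathione, which reduce it readily. A large standing pool would require import to outrun that chemistry or storage in a protected compartment. Either is possible, but neither is my first expectation.

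Outside, selenite can bind to cell coverings and especially to associated iron oxyhydroxides. A stationary culture may also become alkaline enough to form mineral precipitates, which would pellet with the cells. Chloride competes poorly for these sites, and cold bicarbonate saline need not strip them. A nearly blank final wash only shows that little is coming off under those conditions. Disruption and longer extraction in a different solution could release the remainder. At 100 µg Se/L, retaining a small fraction of the dose could rival the true soluble pool.

I therefore think the internal soluble selenium is probably mostly organic, with much of the measured selenite coming from surfaces or particles. I am moderately confident of that reading, and quite sure this endpoint cannot establish that import exceeds assimilation.

I would split each harvest between the existing wash and a brief isotonic stripping wash containing phosphate and oxalate with EDTA, confirm that membranes remain intact, and speciate both washes and extracts. Selenite moving into the wash while organic selenium stays in the cells would support an external origin. Until then, I would report half of the extractable, pellet-associated selenium as selenite, which the copepods may still ingest, and leave out the kinetic conclusion.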